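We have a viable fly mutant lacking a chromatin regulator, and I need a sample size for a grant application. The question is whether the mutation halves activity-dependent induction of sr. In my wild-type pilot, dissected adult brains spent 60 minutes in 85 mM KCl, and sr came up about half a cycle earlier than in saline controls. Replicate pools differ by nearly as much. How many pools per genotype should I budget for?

Repeat the pilot with a 90-minute exposure before calculating anything. Half a cycle is about what sr gives after an hour of KCl, which induces genes more slowly than optogenetic or thermogenetic firing does. You would be paying for many pools to detect the loss of part of a response that has barely started.

Keep the 85 mM KCl, offset by an equal reduction in NaCl, incubate without interruption, and lyse promptly. Include time-matched saline and freshly dissected brains for both genotypes. Make hr38 your primary marker, since it responds more strongly. The timing is only lightly documented, so add 60- and 120-minute groups and a heat-shock gene if you can. Choose the earliest time with clear induction that stress no longer dominates.

Then use the new scatter. Cycle shift equals log2(fold change), so halving the fold induction costs one cycle. For 80% power at a two-sided 5% level, the genotype-by-treatment comparison needs roughly 32 × (s/d)² pools in each of its four groups, where s is the standard deviation of normalized Ct and d is that one cycle. If induction remains small, budget for optogenetic stimulation of living flies, harvested at 60 minutes.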